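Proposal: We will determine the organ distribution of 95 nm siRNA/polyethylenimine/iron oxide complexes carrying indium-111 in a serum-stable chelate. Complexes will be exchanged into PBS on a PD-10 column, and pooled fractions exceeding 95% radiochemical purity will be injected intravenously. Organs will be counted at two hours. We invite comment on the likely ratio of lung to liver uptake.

Review: Unbound indium is adequately addressed by the stable chelate and purity threshold. My concern is that the quoted diameter precedes the last processing step. Electrostatic assemblies can aggregate while being purified, and a purity assay counts label on a clump as properly bound.

For related siRNA/polycation/iron oxide complexes, and so possibly for yours, PD-10 elution in PBS can generate micron-scale aggregates, probably through resin contact and reduced charge repulsion. Their capture in pulmonary capillaries would push the ratio upward, and you would attribute to the formulation an effect of its preparation.

Please pass the pool through a sterile 0.22 µm PVDF filter, allowing for a loss of about a fifth. Add a rehearsal with nonradioactive indium, measuring size at each stage and requiring one final population with a polydispersity index below about 0.3. I would then expect liver to dominate, although the improvement in distribution is inferred rather than demonstrated. State that injection volumes will be calculated from the measured concentration of the filtrate.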